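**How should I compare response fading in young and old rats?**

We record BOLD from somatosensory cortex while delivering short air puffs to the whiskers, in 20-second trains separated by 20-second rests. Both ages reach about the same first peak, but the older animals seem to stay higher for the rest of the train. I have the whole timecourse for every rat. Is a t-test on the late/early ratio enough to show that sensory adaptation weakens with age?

**Best answer**

No. First look at what happens after the puffs stop. A puff can produce a rise followed by an undershoot, and during a train those undershoots pile up beneath later responses. The first peak mostly escapes them. If old rats have weaker undershoots, their plateau will be higher even with identical adaptation, and dividing by the peak leaves that difference intact.

1. Convert each trace to percent change from the four seconds preceding the train. Make sure the signal has settled by then.
2. Extract three means per rat: the transient, the sustained level and the offset. Human starting values for your timing are 4–6, 12–20 and 26–30 s from onset. Rat responses are usually faster, so set the windows on the trace pooled across ages, keeping the first on the initial peak.
3. Test the age effect on all three, and on sustained minus transient.
4. If the offsets might differ, compare plateaus again among rats matched on offset. This is the step that matters most. Supplement it with `sustained ~ age_group + transient + offset`.
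5. Simulate a train without adaptation. Start with an event of +1 for one second and −0.20 for three. Convolve it with a single-gamma filter, moving the human 5 s peak to suit your rats, and then with your puff times. Change only the negative amplitude to mimic each age's offset, and see whether your plateau gap emerges. This check is qualitative, since other parameters could fit too.

If the old rats have shallower offsets and the gap disappears on matching, undershoot could explain it, although matching can also remove a real effect with a shared cause. If the gap survives, with confidence intervals supporting similar transients and offsets, weaker adaptation is more believable. Both may contribute.

Support for this approach is limited, so run the simulation with your own timing. An undershoot can be vascular or neural, so do not equate it with inhibition.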